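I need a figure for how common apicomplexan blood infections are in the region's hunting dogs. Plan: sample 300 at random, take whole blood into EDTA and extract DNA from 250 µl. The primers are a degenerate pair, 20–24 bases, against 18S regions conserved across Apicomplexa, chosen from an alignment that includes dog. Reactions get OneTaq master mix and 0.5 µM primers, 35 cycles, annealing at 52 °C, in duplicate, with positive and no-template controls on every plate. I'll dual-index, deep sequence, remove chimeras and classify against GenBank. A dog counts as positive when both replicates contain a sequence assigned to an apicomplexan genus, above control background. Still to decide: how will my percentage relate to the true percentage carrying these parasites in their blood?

Broad 18S sequencing works best on material where the organisms of interest supply much of the template. Dog blood lacks that property, since 250 µl yields several micrograms of host DNA with many ribosomal repeats per cell. Primers that matched dog well would therefore bury light infections. However, you chose yours with dog in the alignment, presumably for mismatches, and deep sequencing tolerates considerable host product. Confirm that those mismatches lie near the 3′ ends, given the permissive 52 °C annealing.

The primers might also amplify bacteria, microfilariae or trypanosomes. Bacteria lack 18S, and products from the others would be classified outside Apicomplexa. They would have to consume nearly all the reads to hide an infection, which is unlikely across many dogs.

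Sampling sets the remaining limit. Each reaction probably represents only a few microlitres of blood, and requiring two positive replicates will lose some carriers with around one parasite or fewer in that volume. Established Babesia and Hepatozoon parasitaemias are usually well above this.

Your percentage should be a reasonable estimate of the true one, erring somewhat low because of very light infections. Report it as the prevalence of detectable apicomplexan DNA in blood, with sampling uncertainty of at most about six percentage points either way.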